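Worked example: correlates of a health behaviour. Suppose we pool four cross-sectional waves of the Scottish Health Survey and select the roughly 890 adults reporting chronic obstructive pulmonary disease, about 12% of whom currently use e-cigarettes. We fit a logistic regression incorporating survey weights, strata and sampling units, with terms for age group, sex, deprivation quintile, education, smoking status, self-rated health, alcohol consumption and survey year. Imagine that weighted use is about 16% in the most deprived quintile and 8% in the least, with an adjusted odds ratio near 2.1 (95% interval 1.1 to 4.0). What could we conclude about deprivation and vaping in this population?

The quantity being followed is current vaping among Scottish adults with COPD, and some of it is lost before any modelling. A household survey leaves out people in care homes or hospital, self-reported COPD leaves out the undiagnosed, and some vapers will go unreported or will have stopped before interview. These losses mainly define the population described. To create a twofold gradient, affluent vapers would have to be missed or misreported about half the time relative to deprived vapers, which is unlikely, particularly after weighting for non-response.

The roughly 107 remaining users are then divided among quintiles and adjusted for covariates. Part of the deprivation effect could pass into the smoking, education and health terms, since deprivation can influence vaping through them. Here the crude odds ratio is (16/84)/(8/92), or about 2.2, against an adjusted 2.1, so little is removed on balance. The modest number of users, especially in the least deprived quintile, shows up in the wide interval.

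Finally, prevalence is turned into odds, which exaggerates ratios when an outcome is common. At a reference prevalence of 8%, an odds ratio of 2.1 corresponds to a prevalence ratio of roughly 2.1/(0.92 + 0.08 × 2.1), or 1.9, with limits of about 1.1 to 3.2. Reference prevalence would need to approach 30 to 40% to shrink the ratio to around 1.5, so this does not alter the interpretation.

The conclusion is that, among adults in Scottish private households who report COPD, vaping is about twice as common in the most deprived quintile as in the least, an unadjusted gap of about eight percentage points. The association persists after adjustment for smoking status and the other measured factors, although its size could be anywhere from slight to about threefold in prevalence. These cross-sectional data do not establish that deprivation causes vaping, or that vaping helps people quit.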